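A mammary biologist would naturally assume that a well with no visible organoid held no progenitor. I've been reading that such wells can yield colonies when replated. Some progenitors simply make small clones, so scoring by eye turns a difference in size into an apparent difference in number.

My other reading was on membrane complexes. True partners often co-precipitate when one is captured but not when the other is, possibly through hidden tags or dissociation. Anyone who insists on both results loses members. Both screens admit only what resembles the best examples.

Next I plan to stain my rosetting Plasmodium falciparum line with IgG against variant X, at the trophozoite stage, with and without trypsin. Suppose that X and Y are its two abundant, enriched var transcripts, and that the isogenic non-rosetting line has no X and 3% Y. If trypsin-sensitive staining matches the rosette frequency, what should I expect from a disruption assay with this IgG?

I notice that I've chosen X by a yes-or-no criterion, the kind that silently loses less tidy positives. Y is my empty-looking well, or my one-way partner, dismissed without an independent test. So I can't predict disruption. If Y does the binding, the rosettes should survive, and I might waste months blaming the antibody.

The evidence is limited to very few lines, but an exclusive variant can stain nearly every mature infected cell and be only a passenger, seemingly displayed with the real adhesin. I'll make NTS-DBLα from both X and Y, compare erythrocyte binding at 100 µg/ml, and raise IgG against Y now. Then I'll titrate both antibodies together from 0.1 to 100 µg/ml. Only failure in both binding and disruption will make me call either a passenger.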